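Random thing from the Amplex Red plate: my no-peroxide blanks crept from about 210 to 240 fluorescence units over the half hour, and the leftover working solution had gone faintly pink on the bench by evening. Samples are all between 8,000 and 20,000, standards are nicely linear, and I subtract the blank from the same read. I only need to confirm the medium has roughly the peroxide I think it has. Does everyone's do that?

Yes, that's normal. Amplex Red slowly oxidises to pink resorufin in air and light, so blanks creep up and leftovers colour on the bench. Your 30-unit drift is under 0.4% of your lowest sample, and subtracting the blank from the same read takes care of it.

With linear standards covering your samples, you can use the numbers as they are. Just make the working solution fresh each time and keep it under foil.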